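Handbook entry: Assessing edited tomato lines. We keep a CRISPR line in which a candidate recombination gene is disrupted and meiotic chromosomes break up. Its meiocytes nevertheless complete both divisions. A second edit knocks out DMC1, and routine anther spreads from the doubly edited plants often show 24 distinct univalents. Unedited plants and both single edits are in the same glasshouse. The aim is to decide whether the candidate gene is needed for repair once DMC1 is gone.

1. Base the decision on anaphase II through early telophase II. Earlier chromosomes can appear sound despite breaks, probably because each chromatid is held against its sister. Metaphase II does not qualify.
2. Sample a range of bud sizes until each genotype provides about 50 qualifying cells from several plants, because these stages pass quickly.
3. Tally fragments and bridges in each cell, since a simple damaged-or-clean score can obscure partial recovery. Whole chromosomes in unequal groups are not breakage.
4. Work out the fraction of cells with fragments per plant, separately for each stage. Evidence for concealment is limited and may not transfer to tomato, so check whether the double worsens between divisions more than the DMC1 knockout does.
5. Compare seeds per fruit with the DMC1 knockout, because random segregation limits fertility even after complete repair. If that control is seedless, this check is uninformative.
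6. Call the gene dispensable only when breaks are shown to form and late fragmentation remains near that control. Otherwise, tidier univalents establish only a milder appearance.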